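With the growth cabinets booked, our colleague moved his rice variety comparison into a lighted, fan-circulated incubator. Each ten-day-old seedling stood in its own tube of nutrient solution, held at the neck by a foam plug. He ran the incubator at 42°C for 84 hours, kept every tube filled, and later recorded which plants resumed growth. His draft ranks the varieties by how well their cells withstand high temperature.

The ranking may partly reflect which varieties dry out slowest. Heating room air greatly increases its drying power, and a full tube cannot save a shoot that keeps transpiring faster than its roots deliver water.

The essential revision is to heat every variety in both moderate humidity, around 65%, and nearly saturated air. Use humidified enclosures with matched light and air temperature, and keep refilling the tubes. More seedlings should survive in the wetter air, even though they lose evaporative cooling.

Put a probe among the shoots and convert its readings to vapor pressure deficit: 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) kPa, where T is in °C and RH is percent relative humidity. At 42°C, an incubator running at 25% imposes about 6 kPa, roughly twice the demand at 65%.

Try three-day and four-day exposures first, since groups that all live or all die cannot be ranked. Then complete three independent runs with about 50 seedlings per variety and humidity, allowing ten days of recovery.

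Include spare tubes for leaf sampling over at least 36 hours, as varieties may look alike for the first day. Weigh leaves fresh, after soaking overnight, and after drying. Relative water content is 100 × (fresh − dry)/(soaked − dry). Record stomatal conductance and density as well.

Now examine the differences between varieties. A lead that narrows near saturation points to water retention. A lead that persists suggests another defense, so check heat shock protein induction during the first half hour of heating.

Finally, log leaf and solution temperatures. If plants in drier air are no hotter, yet dehydrate and die more, water loss probably outweighs cooling. This check matters because the supporting evidence covers one sensitive japonica background and lacks leaf temperatures. The effect could differ for short shocks, flowering plants or field crops.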